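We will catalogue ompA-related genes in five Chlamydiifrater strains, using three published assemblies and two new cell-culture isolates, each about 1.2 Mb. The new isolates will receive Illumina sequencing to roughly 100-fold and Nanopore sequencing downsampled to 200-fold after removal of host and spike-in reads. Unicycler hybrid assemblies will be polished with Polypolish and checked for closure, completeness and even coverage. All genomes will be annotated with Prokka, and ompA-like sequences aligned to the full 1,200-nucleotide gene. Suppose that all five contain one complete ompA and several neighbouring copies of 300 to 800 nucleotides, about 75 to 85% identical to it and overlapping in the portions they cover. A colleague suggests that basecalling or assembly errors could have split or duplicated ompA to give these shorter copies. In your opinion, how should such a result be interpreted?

The shorter copies should be interpreted as real, diverged ompA-related sequences in these bacteria. Basecalling or assembly error is not a credible explanation for this pattern.

The strongest reason is their divergence. A copy that is 75 to 85% identical over 300 to 800 nucleotides differs from ompA at roughly 45 to 200 positions. A hybrid assembly with this coverage and short-read polishing should contain at most a handful of errors across the whole genome. Polishing can be less reliable in near-identical repeats, but these copies are different enough for Illumina reads to be placed correctly. An accidental duplication during assembly would also be identical, or nearly so, to its source.

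Splitting fits no better. A false frameshift or stop codon can make Prokka report one gene as two, but the pieces would cover successive parts of ompA and replace the intact gene. Here the copies overlap in the portions they cover, and a complete ompA is still present.

The sequencing design is also well suited to this locus. Nanopore reads many kilobases long should span neighbouring copies and anchor them to flanking sequence, while a falsely expanded or collapsed region would tend to show up in the planned coverage check. Finally, the same kind of arrangement appears in three published assemblies and two newly sequenced isolates, which would require similar large errors to recur in all five.

The catalogue can therefore report one full-length ompA and a cluster of shorter paralogous sequences in each strain, giving their coordinates, orientation, identity and the region of ompA that each covers. Their shared presence is consistent with ancestral duplication followed by divergence. Whether they are expressed, serve as recombination donors or are decaying remnants is a separate biological question, so "partial ompA-like copies" is a suitable description.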